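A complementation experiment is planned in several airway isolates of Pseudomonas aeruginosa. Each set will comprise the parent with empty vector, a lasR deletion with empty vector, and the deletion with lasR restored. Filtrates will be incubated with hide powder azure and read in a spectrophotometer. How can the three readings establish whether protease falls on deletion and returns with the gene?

Begin with what produces a reading. A culture secretes a mixture of enzymes, and the assay records that mixture's action on one substrate. Call the background-corrected readings P for parent, M for mutant and C for complemented strain. Loss is P − M, and rescue is C − M.

These differences answer the question only if the substrate registers the loss. In some clinical backgrounds, hide gives M close to P even though casein and elastin degradation fall by around two-thirds or more. There would then appear to be nothing to rescue.

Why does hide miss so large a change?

The cause is unknown. Hide does detect the change in PA14 and some other backgrounds, so success in one set cannot validate the next. The failure is established for engineered mutants of early cystic fibrosis isolates under one protocol, and vector-carrying strains need their own comparison.

The procedure follows from these constraints.

1. To make cultures comparable, shake them for 24 hours at 37°C in synthetic cystic fibrosis medium, and dilute filtrates with medium according to harvest OD600. Use each aliquot after a single thaw.
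2. To define inactivity, heat a portion at 95°C for 10 minutes.
3. To obtain P, M and C on casein, deliver 30 µL to 6 mm paper disks on skim milk agar. Each value is the clearing diameter minus 6 mm after 16 hours at 37°C. An established Elastin-Congo Red assay is an alternative that mainly reflects LasB.
4. To confirm that lower activity yields lower values, assay dilutions of parent filtrate.
5. To qualify hide, run the same samples on it, and retain it only for sets and conditions where it also shows the loss.

Conclude loss and rescue when M is reproducibly below P and C returns toward P on casein or elastin. Report that result by substrate, even if all three hide readings are alike.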